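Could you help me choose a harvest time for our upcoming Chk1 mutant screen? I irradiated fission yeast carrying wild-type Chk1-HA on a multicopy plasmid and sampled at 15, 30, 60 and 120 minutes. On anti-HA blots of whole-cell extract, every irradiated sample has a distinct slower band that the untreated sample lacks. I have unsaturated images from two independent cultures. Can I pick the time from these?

Yes, those images are enough. Extract blots become misleading when a missing shift is read as missing phosphorylation. Multicopy expression lowers the shifted fraction, and a mutation can push it out of sight. You have a visible, induced band at every time you want to compare, so you can measure it directly.

1. Subtract the local background from the upper and lower bands in each lane.
2. Calculate the shifted fraction as upper / (upper + lower). Taking the ratio within a lane allows for modest loading differences.
3. Plot that fraction against recovery time for each culture.
4. Choose a time that gives a strong response in both. If neighboring times look alike, take the one you can keep to most reliably.
5. Use that time and the same UV dose throughout the screen.

This decision needs no further experiment. If a mutant later shows no shift, it will need immunoprecipitation followed by phospho-S345 and tag blots before you call it negative.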